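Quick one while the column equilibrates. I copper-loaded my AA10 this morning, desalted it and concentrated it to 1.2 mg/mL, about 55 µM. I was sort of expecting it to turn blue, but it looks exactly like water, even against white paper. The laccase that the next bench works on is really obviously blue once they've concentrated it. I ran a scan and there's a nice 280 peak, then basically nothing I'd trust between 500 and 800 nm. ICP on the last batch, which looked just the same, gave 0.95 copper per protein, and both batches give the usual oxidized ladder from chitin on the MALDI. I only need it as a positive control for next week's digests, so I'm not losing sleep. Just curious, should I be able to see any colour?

No, at 55 µM it should look just like water. An LPMO has a type 2 copper site, whose weak absorption at around 600 to 700 nm has an extinction coefficient of only about 100 per molar per centimetre. That gives you an absorbance of roughly 0.005 in a 1 cm cuvette, which is invisible to the eye and easily lost in the baseline of a routine scan. You'd need to reach about a millimolar, over 20 mg/mL, to see even a faint blue tint.

The laccase has a type 1 copper site, where charge transfer from a cysteine sulfur to the copper gives an intense band near 600 nm, with a coefficient of about 5,000. At the same molar concentration as yours it would read nearly 0.3, so it is around fifty times more strongly coloured. Your enzyme holds its copper in a histidine brace with no cysteine ligand, so it lacks that band.

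The 0.95 copper per protein on the last batch and the oxidized ladder from both are much better evidence than colour, and this batch is fine as your positive control. Keep it at 4 °C until next week, or freeze small aliquots if that's your usual practice, and leave the reductant out until you start the digests.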